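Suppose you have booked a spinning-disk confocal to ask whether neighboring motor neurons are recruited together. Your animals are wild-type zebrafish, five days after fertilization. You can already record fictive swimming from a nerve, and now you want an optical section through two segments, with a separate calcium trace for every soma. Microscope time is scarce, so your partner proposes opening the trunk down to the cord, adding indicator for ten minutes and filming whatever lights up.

That quick map could show interneurons as motor neurons while missing the cells you came for. Dye placed on muscle is thought to enter through motor axons. Dig away the muscle and you may cut those axons and expose other neurons. Rush the soak and somata may stay dim. These risks are inferred, but sharper optics would fix none of them.

So take off only the skin, and wait the full hour.

First dissolve 50 µg of Calcium Green-1 AM in 20 µL of Pluronic F-127:DMSO, mixed 1:4, and dilute that 1:50 in Ringer's to about 40 µM. Anesthetize with 0.02% tricaine and peel both sides of the midbody, sparing the muscle. Give it an hour in the dye, away from light, and wash well. Paralyze with 0.1 mM α-bungarotoxin, then wash out the tricaine. Acquire about twenty frames per second through a 20× or 40× dipping objective while recording the nerve at a cleft between myotomes.

For each soma, subtract background and calculate (F − F0)/F0, where F0 is the mean of about ten quiet frames. Begin by calling a 10% rise active, and test that cutoff against the noise between swims. Around a third of labeled cells may sit out an episode, with wide variation, so silence need not mean failed loading.

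You can expect to label upward of four fifths of the local motor neurons, with perhaps one dyed cell in twenty off target and little sensory labeling. Those estimates rest on sparse evidence with a substitute dye. Check them by loading Rhod-2 AM the same way in fish with GFP motor neurons, counting green cells that contain red and red cells that lack green. Rhod-2 separates from GFP, but its calcium responses here are weak, so reserve it for this check. Revalidate for older fish or other dyes, and use genetic labeling when every identity must be certain.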